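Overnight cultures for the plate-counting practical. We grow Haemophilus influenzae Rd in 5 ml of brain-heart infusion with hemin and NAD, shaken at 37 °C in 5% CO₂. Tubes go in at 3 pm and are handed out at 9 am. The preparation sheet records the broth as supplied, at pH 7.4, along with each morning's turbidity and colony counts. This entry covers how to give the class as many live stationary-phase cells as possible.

A morning count reflects both growth and subsequent death. These cells acidify their broth, which probably costs them viability overnight. They also grow well from pH 9.0, so expect that start to give roughly four times the live cells of near-neutral broth at 18 hours.

1. Autoclave 3.7 g of powder in 90 ml of water and cool it. Adding base afterward avoids heating sugars in alkali.
2. Titrate to **pH 9.0** with 1 M NaOH. This step matters most, because it offsets the acid to come.
3. Make up to 100 ml and filter at 0.22 µm to restore sterility.
4. Add hemin to 10 µg/ml and NAD to 2 µg/ml just before inoculating, since alkali degrades NAD. Incubate as usual.
5. Before term, compare starts of 7.5, 8.5 and 9.0 with equal inocula on three days, because the supporting evidence is narrow. Keep whichever gives the highest 9 am plate count. Turbidity cannot decide, as it includes dead cells.

Never use this recipe with added ornithine, which lets some strains raise the pH themselves and die.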